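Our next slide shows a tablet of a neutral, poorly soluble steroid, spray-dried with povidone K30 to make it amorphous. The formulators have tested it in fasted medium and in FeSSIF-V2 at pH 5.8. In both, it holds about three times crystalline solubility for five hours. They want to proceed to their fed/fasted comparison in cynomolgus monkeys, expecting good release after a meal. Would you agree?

You should. When would that fed curve mislead us? It can when the carrier is enteric, like HPMCAS-HF. Fed monkey intestines can dip to pH 5.0–5.5, where that polymer stays largely undissolved and its cargo may crystallize, so we would test from 5.0 to 6.0. But look at this carrier. Povidone dissolves regardless of intestinal pH, and the steroid doesn't ionize. There is no threshold here to fall below. Take the standard curve as reasonable evidence of fed release, and let the planned crossover measure the exposure.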